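Anyone extracting root DNA would assume that dreadful absorbance ratios mean a failed PCR. From my reading, though, soil-kit extracts of phenolic-rich roots can amplify fungal targets regardless, since what absorbs ultraviolet needn't inhibit polymerase once diluted. A stand-in for quality can condemn unusual samples that work.

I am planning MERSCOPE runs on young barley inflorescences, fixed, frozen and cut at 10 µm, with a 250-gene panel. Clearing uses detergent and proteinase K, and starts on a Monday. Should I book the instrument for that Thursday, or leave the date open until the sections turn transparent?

The second option lets appearance veto the real assay, which loses any material that performs without looking right. Transparency would be my purity ratio. Young wheat gives good data without reaching it, probably because cell walls persist. I suspect barley is similar, so I might wait indefinitely on usable slides.

I'll take Thursday, as a pilot, with one day's digestion at 47 °C and an enzyme-free hold at 37 °C. I'll compare autofluorescence before and after a 3–8 hour photobleach ahead of hybridization, then recheck on the day. Reduced background and distinct DAPI-stained nuclei will decide loading. If barley does behave like wheat, still-visible sections should yield few blank barcodes and correctly placed markers.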